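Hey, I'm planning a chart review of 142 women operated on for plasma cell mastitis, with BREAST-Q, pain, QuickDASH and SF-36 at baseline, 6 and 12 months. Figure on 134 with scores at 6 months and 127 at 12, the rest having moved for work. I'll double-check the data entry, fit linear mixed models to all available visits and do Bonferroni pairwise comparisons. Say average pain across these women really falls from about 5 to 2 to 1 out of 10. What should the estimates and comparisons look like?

The detail to check is the 15 women missing at 12 months, since recovery can look better than it is if those still in pain stop attending. Here, though, you lose only about 6% at six months and 11% at twelve, and moving for work is unlikely to depend much on pain. Your mixed model also keeps their earlier scores and remains valid if leaving is related to those observed scores. Even if the missing women averaged two points worse than the model predicted, the overall mean would be off by only about 0.1 at six months and 0.2 at twelve. That is too little to change the picture with falls of three and four points.

So your estimated means should land close to 5, 2 and 1. Assuming a standard deviation of roughly 1.5 points, each will have a standard error of about 0.13 and a 95% confidence interval of about ±0.25. The overall effect of time should be clear, with p well below 0.001.

The pairwise comparisons should show drops of about 3 points from baseline to six months, 4 points from baseline to twelve months, and 1 point from six to twelve months. With moderate correlation between a woman's visits, each difference will have a standard error of roughly 0.13 to 0.16, giving Bonferroni-adjusted intervals of about ±0.3 to ±0.4. Three comparisons put the threshold at 0.0167, and even the smallest drop is around six or more standard errors from zero, so all three should pass comfortably, probably with adjusted p values below 0.001.

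You should see a large improvement in the first six months, followed by a smaller but clearly detectable one over the next six.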